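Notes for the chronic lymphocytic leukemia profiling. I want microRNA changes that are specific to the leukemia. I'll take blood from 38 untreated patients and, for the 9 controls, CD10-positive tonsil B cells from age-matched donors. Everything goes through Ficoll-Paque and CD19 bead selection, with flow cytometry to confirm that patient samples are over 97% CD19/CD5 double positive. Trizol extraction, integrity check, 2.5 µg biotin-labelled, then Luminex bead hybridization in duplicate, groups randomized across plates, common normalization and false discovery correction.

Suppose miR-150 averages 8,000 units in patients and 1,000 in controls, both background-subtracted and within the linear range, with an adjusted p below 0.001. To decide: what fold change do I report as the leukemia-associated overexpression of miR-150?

The arithmetic gives eightfold, but its meaning depends on the controls. The CD5 mismatch raises the question of whether I'm comparing different normal B cell subsets, and the CD10 selection makes that serious. CD10-positive tonsil B cells are mainly germinal centre cells, which are activated, proliferating and normally low in miR-150. Resting naive and memory B cells are rich in it, and circulating leukemic cells are largely resting too.

Healthy blood B cells could therefore also read several times higher than these controls, accounting for much or all of the gap. Purity, randomization and a small p value cannot separate that from a disease effect, because every control differs from every patient in both tissue and cell state.

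I need age-matched blood B cells processed identically, ideally including CD5-positive and CD27-positive memory fractions. Until then, I have no leukemia-associated fold change to report. I can state only that miR-150 is eightfold higher than in CD10-positive tonsil B cells, a difference expected largely from normal B cell biology.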